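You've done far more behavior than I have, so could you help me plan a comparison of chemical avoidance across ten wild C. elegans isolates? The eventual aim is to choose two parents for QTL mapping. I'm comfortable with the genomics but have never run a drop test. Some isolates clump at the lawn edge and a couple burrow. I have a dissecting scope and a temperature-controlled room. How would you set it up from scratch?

I'd use the drop test on single animals on unseeded plates, which largely sidesteps clumping. Grow all isolates at 20 °C, unstarved for three generations, and synchronize by timed egg lay. Use unscratched plates with about 2.5% agar for everyone to discourage burrowing, replacing some agar with agarose if it persists.

Transfer young adults without food and wait 15 minutes, staggering strains so the wait is equal. From a fine capillary, place a small drop just behind a forward-moving worm so it wicks to the nose, and score reversal within four seconds. Practice until N2 gives around 80% or more to 1 M glycerol and little response to buffer, with osm-9 as a defective control.

Then pilot dose series, such as 0.1 to 1 M glycerol, 0.1 to 10 mM copper and 1 to 10 mM quinine, and choose doses giving about 50% response. Test 20 to 30 animals per isolate, once each, on each of four days, blind and in random order. Include buffer for every isolate, since spontaneous reversal rates differ.

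Choose parents that differ consistently across days, move similarly and give fertile crosses, checking for known incompatibilities such as peel-1/zeel-1. Look at CaeNDR for genotypes, and favor a pair with existing recombinant inbred lines, which could save you months.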